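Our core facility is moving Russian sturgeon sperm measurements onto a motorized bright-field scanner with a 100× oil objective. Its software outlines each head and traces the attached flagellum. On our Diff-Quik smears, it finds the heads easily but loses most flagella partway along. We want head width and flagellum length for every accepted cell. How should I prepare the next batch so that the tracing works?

The usual response is to stain longer, but extra time in Diff-Quik markedly swells these heads, despite fixation, while the flagella remain faint. Your scanner would precisely outline an enlarged head, and uniform processing would repeat that error on every slide. Very brief dips preserve the head at the expense of the flagellum, and plain eosin is no remedy.

Change to Spermac and prepare the slides this way:

1. Fix smears in the supplied fixative for 5 minutes.
2. Let them air-dry at 37 °C for 15 minutes.
3. Apply A, B and C for 1 minute apiece, rinsing each off with tap water.
4. Air-dry and scan with your oil objective.

Set the head boundary to include the acrosome, and start the tail trace at the front of the midpiece. Support for this stain choice is still narrow, so inspect the overlays on a few slides before running unattended. Heads should be slender and about 8 µm long. Traces far below 50 µm suggest missed or unstained tips. Then collect about 30 complete cells per fish.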